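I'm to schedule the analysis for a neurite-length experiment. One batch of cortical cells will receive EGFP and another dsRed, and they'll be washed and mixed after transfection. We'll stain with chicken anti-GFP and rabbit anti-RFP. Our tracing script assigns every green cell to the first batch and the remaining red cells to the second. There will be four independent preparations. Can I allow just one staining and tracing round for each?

That depends on sorting the cells correctly first time, and I'm sorting by antibodies. A probe that recognises both markers gives one population a second colour. Some rabbit anti-RFPs pick up EGFP, so my green cells may well be red too. If I were measuring co-expression, that could ruin the answer.

But to mislead me, the extra colour has to change a cell's assignment. Each cell here can carry only one reporter, because transfection precedes mixing. A green cell belongs to the EGFP batch however red it looks, and the script already treats it that way. The cross-reaction leaves dsRed cells red-only, so they land correctly too.

One round each will do. I'll keep the antibody and the script, score green as EGFP and red-only as dsRed, and compare lengths within each of the four preparations.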